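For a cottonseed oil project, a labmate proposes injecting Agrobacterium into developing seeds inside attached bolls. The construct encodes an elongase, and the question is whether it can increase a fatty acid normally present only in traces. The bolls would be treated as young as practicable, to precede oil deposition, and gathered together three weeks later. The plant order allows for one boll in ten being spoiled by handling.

The allowance for losses needs checking before plants are ordered. In castor IN15 at 26°C, injecting AGL1 at 20–30 days after pollination aborts nearly all seeds within 20 days. Even the preferred age of about 40 days loses half or slightly more. Those ages cannot simply be transferred to cotton, but they give good reason to test its tolerance.

Tag flowers, establish when oil accumulates, and inject a few bolls at several stages alongside untouched ones. Follow survival for 20 days, since five-day survival is misleading in castor. Choose a stage that survives adequately while still making oil, then divide the samples needed by the product of the survival and expression fractions.

The main experiment should have harvests at 5, 10 and 20 days, with confirmed expression and empty-vector controls matched for age. In castor, the trace fatty acid increase from LfKCS under the glycinin promoter can disappear by day 20, and this elongase might also act only briefly.

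I recommend holding the full order until the survival check is complete.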